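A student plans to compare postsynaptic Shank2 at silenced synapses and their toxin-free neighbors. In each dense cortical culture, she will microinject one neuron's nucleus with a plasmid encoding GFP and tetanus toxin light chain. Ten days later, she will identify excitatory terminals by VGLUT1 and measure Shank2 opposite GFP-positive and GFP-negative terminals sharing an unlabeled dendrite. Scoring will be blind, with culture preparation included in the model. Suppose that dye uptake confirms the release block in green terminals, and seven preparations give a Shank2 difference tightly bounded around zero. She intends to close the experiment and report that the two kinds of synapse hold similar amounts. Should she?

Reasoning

Are the neighbors really free of toxin? If they were silenced too, a null difference would mean little. But the light chain lacks the heavy chain needed to enter other neurons. Nuclear injection of one cell also leaves little room for a hidden population of faintly expressing cells. I expect the unlabeled terminals to be valid controls.

What does the light chain do besides block transmitter release? It cleaves VAMP2 in dendrites too, which can disturb postsynaptic trafficking. Does that reach her measurement? No, because she scores unlabeled dendrites. Could it quiet the whole network? One neuron in a dense culture should barely change overall activity, and both kinds of synapse share a dendrite anyway.

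Could GFP or the injection distort things? Either might stress the cell, and green fluorescence might leak into another channel. But such an effect would have to cancel a real change almost exactly across seven preparations. I find that unlikely.

Does choosing terminals by VGLUT1 hide anything? Blocked terminals retain their vesicles, so they should remain detectable. Any synapses that were eliminated would be missed, but her claim concerns those present at ten days. Might glutamate from nearby terminals, or residual spontaneous release, maintain Shank2? Possibly. That would explain the similarity without making it false. She is not claiming that Shank2 is independent of all activity.

Is this just a weak negative result? No. The release block is confirmed, scoring is blind, preparation is modeled, and the interval is tight.

She should close the experiment and report similar Shank2 amounts at silenced and neighboring synapses under these conditions. I have good confidence in that reading.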